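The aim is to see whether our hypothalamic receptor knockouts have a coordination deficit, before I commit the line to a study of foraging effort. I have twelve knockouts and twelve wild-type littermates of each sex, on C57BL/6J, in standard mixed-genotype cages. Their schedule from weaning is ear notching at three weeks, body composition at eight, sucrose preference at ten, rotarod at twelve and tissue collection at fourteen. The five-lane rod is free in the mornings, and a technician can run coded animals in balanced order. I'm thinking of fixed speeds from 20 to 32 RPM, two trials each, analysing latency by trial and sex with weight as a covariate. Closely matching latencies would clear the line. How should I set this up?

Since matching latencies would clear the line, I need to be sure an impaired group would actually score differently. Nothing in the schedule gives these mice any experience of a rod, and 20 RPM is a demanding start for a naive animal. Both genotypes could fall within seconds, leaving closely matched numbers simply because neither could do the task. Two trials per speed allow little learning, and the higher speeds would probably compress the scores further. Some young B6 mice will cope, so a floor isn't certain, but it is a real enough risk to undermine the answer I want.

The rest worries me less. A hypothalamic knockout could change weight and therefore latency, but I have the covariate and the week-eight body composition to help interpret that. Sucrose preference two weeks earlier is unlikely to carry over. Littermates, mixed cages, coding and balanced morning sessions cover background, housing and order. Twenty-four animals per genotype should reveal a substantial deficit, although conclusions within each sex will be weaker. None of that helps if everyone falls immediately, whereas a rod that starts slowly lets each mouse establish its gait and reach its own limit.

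Still, I have no evidence that healthy young mice will fail at every one of these speeds, and the control scores would tell me at once if they did. Is their inexperience actually a defect for the question I'm asking? Latency reflects learned skill as well as coordination, and practice could narrow a real gap. Their history contains only notching, body composition and sucrose preference, so there is no earlier training to blur the comparison. That favours going ahead with the test I have.

At twelve weeks the technician will run the coded animals in balanced morning order, at fixed speeds from 20 to 32 RPM with two trials each. I'll model genotype, speed, trial and sex, with weight as a covariate and repeated measures on each mouse. I'll fix the smallest deficit that matters before decoding. If wild types are clear of the floor and the confidence interval excludes that deficit, the line goes forward as having no detectable rotarod impairment.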